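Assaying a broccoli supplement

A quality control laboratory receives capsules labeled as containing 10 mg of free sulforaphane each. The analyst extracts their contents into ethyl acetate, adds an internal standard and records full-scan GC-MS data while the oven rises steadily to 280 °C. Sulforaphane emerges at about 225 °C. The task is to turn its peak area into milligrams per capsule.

That area comes only from molecules that survive the journey. Others can decompose along the hot column into 3-butenyl isothiocyanate, producing a broad m/z 113 hump just before sulforaphane. Inspecting only the product's normal, early peak overlooks them.

The analyst should therefore repeat the assay, holding the oven at 150 °C until sulforaphane has eluted. Passage through a 225 °C inlet at 20:1 split and a 290 °C transfer line is too brief to do much harm. Because the extent of column loss is poorly established, pure standard should be examined for the hump under both programs.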